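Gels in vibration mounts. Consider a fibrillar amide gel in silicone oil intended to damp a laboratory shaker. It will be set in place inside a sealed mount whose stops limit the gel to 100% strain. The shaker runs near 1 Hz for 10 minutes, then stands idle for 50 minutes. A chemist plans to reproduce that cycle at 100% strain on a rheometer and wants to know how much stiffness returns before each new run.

Recovery data come from alternating a large oscillation, which makes a gel flow, with a tiny one, which tracks the return of its storage modulus, G′. The result belongs to the deformation applied. Some fibrillar silicone oil gels heal almost fully after 100% strain but recover only around a tenth of their measured G′ after a long spell at 700%. A mild test can therefore mislead when service is much rougher than the test.

Here the stops cap the strain at 100%, and the planned frequency and durations match those of the shaker. A harsher test would describe conditions that this gel will never meet.

The chemist should find a linear probe strain from an amplitude sweep, typically 0.01–0.1%, and measure the starting G′ of two fresh samples. Each then receives three or four cycles at 1 Hz, with 10 minutes at 100% and 50 minutes at the probe strain. Percentage recovery after each rest is 100 × recovered G′ / initial G′. The single strain is sufficient, and the work should proceed as planned.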